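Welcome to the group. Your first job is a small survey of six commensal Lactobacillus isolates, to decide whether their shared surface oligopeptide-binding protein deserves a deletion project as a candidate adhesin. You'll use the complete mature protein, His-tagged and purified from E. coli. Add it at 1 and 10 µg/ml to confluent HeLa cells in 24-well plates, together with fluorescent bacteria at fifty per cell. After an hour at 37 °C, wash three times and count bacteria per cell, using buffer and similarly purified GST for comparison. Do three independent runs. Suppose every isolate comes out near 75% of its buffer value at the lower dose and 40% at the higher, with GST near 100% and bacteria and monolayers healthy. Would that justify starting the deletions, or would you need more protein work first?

The first thing I'd ask is whether adding a recombinant protein could lower the counts for some dull reason. Damage to either partner would do it, but your bacteria and monolayers are healthy, and counting per cell allows for modest cell loss. Buffer components and protein load are covered by the two controls. Endotoxin or another E. coli contaminant could differ between preparations, but similarly purified GST does nothing, and HeLa cells generally respond weakly to endotoxin, so that is a poor explanation for a 60% loss within an hour.

Next I'd wonder about the protein itself. You're using the complete mature sequence, so there is no artificial fragment exposing a normally buried surface. Misfolding remains possible, but nothing here points to it. Nor is the dose extravagant: assuming a typical mass of about 60 kDa, 10 µg/ml is roughly 170 nM, and you already see inhibition at a tenth of that. Could the agreement among all six isolates signal something nonspecific? They share the protein, so agreement is also what a common adhesin would give, and it doesn't count against you.

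What competition cannot tell you is whether the native protein actually anchors the bacteria. The soluble form might cover a site used by another adhesin, or bind the bacteria themselves. But more folding or binding measurements would still leave its contribution on the bacterial surface unsettled, whereas a deletion tests that directly. You only need a credible candidate at this stage, and reproducible, dose-dependent inhibition with an inactive control protein gives you one.

So yes, on those results I'd start the deletions without further protein work, beginning with the most tractable isolate. Include a complemented strain, since these genes often sit in transporter operons and a deletion risks disturbing its neighbors. I'm confident the project would be justified, though less sure how large the mutant's adhesion defect will be.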